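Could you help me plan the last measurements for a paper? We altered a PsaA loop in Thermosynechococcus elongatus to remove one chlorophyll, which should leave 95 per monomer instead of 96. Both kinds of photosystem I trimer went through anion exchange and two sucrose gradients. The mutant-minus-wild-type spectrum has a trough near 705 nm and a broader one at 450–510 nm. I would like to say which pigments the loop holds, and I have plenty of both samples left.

Before assigning the broad trough, find out whether it withstands a third gentle gradient. Your wild type may simply have retained more loosely associated carotenoid. A surplus of one carotene per monomer contributes around 2% of the red peak height, enough to rival the chlorophyll change you designed. Subtraction cannot tell where that carotene sits, extraction for HPLC pools it with the integral ones, and desalting is unlikely to remove it.

On the first day, measure a portion of each band against a matched blank, with A680 close to 0.8. Mix the remainder with an equal volume of sucrose-free buffer containing 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Layer it on new 10–30% sucrose gradients made in the same buffer. Run both strains together in a swinging-bucket rotor for 12 hours at 240,000 × g. Keep the detergent mild so that integral pigments stay put.

On the second day, take both trimer bands and repeat the measurement with identical settings. Scale all four baseline-corrected spectra as S(λ) = N × A(λ)/Q, with Q the area from 550 to 750 nm. Use N = 96 for wild type and your expected 95 for the mutant. Calculate mutant minus wild type for each day and superimpose the curves.

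If the broad trough goes and the 705 nm trough is unchanged, attribute the former to carryover. If both keep their shape and depth, beyond the scatter between wild-type preparations, both are candidate effects of the loop. Confirm any carotenoid loss structurally or by analyzing pigments in the repurified material. If the red trough changes too, look for damage or free chlorophyll.

There is little evidence that three gradients always suffice, so spin again if the broad trough only becomes shallower. Publish both stages, especially if the loop might hold a weakly bound pigment that purification could wash away.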